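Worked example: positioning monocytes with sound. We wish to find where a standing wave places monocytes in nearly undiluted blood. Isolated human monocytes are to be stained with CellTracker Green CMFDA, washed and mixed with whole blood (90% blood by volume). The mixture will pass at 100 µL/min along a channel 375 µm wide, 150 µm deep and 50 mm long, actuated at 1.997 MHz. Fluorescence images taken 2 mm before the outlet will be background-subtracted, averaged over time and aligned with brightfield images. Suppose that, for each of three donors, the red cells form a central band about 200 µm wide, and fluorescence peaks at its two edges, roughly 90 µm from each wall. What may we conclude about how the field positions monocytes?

Your monocytes experience flow as well as sound, so margination is worth considering. However, it carries white cells to within a few cell diameters of the walls. Your peaks lie 90 µm away, matching the band edges at (375 − 200)/2, or about 88 µm. Margination wouldn't hold cells there across a wide plasma layer, and a sound-off run should show those peaks disappearing.

Brightness also differs between plasma and packed red cells, and background subtraction won't cancel that. Blue-green light avoids haemoglobin's strongest absorption, but central monocytes could still look several times dimmer. Shading of evenly spread cells would give bright plasma lanes extending to the walls, though, whereas you see peaks that fall away on the transparent side. Shading could exaggerate the central dip, so it limits counting.

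The location also makes mechanical sense. Monocytes have a higher acoustic impedance than plasma but a lower one than packed red cells, so they should be driven towards the boundary from both sides.

You can reasonably conclude that the field gathers monocytes at the red cell–plasma interfaces while erythrocytes occupy the central pressure node. Keep that as a statement of position, since the percentage remaining inside the band would need an attenuation calibration or outlet counts.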